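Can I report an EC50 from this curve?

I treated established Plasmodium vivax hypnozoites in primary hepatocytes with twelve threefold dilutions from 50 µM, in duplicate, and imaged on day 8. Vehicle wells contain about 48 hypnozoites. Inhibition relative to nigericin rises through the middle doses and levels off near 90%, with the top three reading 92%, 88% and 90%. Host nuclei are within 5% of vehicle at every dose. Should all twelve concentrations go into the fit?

Trimming the highest doses would throw away good measurements of your upper plateau. Fit all twelve.

Exclusion is warranted when a compound injures the hepatocytes and parasite counts climb back up. Damaged hypnozoites stay countable until they are cleared, and clearance appears to falter in unhealthy cells. That produces a bell-shaped inhibition curve and is why toxic wells call for testing at lower concentrations.

Your nuclei stay within 5% of vehicle throughout, so there is no sign of that cause. The small wobble at the top is ordinary counting noise, since one hypnozoite is worth about two percentage points.

Use 100 × (vehicle − test)/(vehicle − nigericin) for each well and fit a standard four-parameter sigmoid. Report the EC50 with its confidence interval, along with maximum inhibition. Give CC20, the concentration causing 20% nuclei loss, as greater than 50 µM, and show the nuclei on the same plot. If an independent run reproduces the inhibition with the host cells preserved, you have good evidence of selective activity in this assay.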